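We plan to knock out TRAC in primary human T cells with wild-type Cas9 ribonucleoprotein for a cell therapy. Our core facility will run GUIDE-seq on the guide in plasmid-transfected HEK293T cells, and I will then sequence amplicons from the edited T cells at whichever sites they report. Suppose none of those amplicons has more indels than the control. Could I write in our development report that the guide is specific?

No, because you would have looked only where the cell line pointed. With an IL2RG guide in CD34+ cells, all the cell-line GUIDE-seq hits stay at background while a few sites found only by prediction carry indels, at under 1%. Your workflow is close enough that I would widen the panel now.

Run a genome-wide homology search, for example COSMID with up to three mismatches in the 19 PAM-proximal bases. Expect dozens of candidates. Merge them all with the core's list, including any that are unedited in HEK293T.

Deep-sequence that whole panel in replicate T-cell samples edited by your real process, alongside mock-treated cells from the same donor. A site counts as edited when it reproducibly exceeds its own mock level.

If any site does, move to high-fidelity Cas9, resequence the panel and confirm that TRAC knockout holds up. If none does, write "no detectable indels at the sites sequenced" in your report, and give the nuclease and detection limit.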